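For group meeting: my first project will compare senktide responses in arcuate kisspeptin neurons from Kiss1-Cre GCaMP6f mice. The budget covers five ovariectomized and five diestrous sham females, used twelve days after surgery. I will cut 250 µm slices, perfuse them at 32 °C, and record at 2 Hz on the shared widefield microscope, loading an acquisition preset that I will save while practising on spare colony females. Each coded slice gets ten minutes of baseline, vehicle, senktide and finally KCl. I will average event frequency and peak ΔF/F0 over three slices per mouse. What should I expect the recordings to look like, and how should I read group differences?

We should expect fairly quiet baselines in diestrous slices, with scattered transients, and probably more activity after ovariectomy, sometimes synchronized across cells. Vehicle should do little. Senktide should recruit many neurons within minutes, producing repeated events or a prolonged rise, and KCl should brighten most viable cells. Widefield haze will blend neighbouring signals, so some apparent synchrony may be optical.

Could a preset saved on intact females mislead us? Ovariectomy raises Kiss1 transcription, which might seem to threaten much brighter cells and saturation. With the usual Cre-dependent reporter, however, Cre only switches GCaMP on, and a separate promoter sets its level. Equal amounts of indicator need not give equal brightness, though. What else sets the resting signal? GCaMP also reports calcium between events, which steroid withdrawal might change. Reasoning only raises that possibility. The direction and size have been measured experimentally in this preparation, where ovariectomized tissue tends to rest severalfold brighter and respond more strongly to senktide. That knowledge has a narrow base and the cause is unproven, but our preset risks clipping one group's responses.

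Before fixing settings, we will run senktide and KCl on an extra slice from the first mouse of each group and inspect the raw pixels for saturation. Unless one setting captures both well, we will keep exposure and gain constant, turn the light down for brighter slices, and log the delivered power so that resting brightness can still be compared. Across the five mice per group, we will read peak ΔF/F0 alongside that corrected baseline, since a high F0 shrinks the same absolute rise and could pass for reduced sensitivity.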